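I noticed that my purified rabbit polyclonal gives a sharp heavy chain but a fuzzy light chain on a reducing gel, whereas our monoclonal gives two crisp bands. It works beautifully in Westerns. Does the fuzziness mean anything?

Nothing is wrong. A fuzzy light chain is normal for a polyclonal antibody, and rabbit IgG is well known for it.

- Your monoclonal has one heavy chain and one light chain sequence, so each runs as a crisp band.
- Your polyclonal contains many different light chains, which vary slightly in length, composition and SDS binding, and so spread out at around 25 kDa.
- Its heavy chains vary too, but about three quarters of each is constant region, against half of a light chain. Rabbits also have just one IgG subclass, which helps keep the 50 kDa band tight.

The light chain will usually look faint as well, because it makes up only a third of the antibody's mass and is spread over more of the gel. If you estimate concentration from a gel, compare the heavy chain with a rabbit IgG standard, or simply use A280, where 1 mg/mL reads about 1.4.

Degradation would look different, with new bands appearing below a weakening heavy chain as the stock ages. With a sharp heavy chain and good Westerns, you have no reason to repurify or run more tests. Save the gel image as a reference for later batches and carry on using it.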